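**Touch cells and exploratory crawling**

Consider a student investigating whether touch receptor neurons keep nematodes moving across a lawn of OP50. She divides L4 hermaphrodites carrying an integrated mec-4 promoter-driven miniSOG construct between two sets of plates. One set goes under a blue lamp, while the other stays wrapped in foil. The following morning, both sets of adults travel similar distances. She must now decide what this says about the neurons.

Two impaired groups can look alike. Because miniSOG expression can slow crawling without illumination, foil does not guarantee a healthy control. She should first compare wrapped carriers with wrapped, background-matched noncarriers, using undisturbed hermaphrodites on food, where touch-related lethargy shows best. A mec-4 loss-of-function mutant verifies that slowing is detectable.

If wrapped carriers lag, the neurons' role remains open, and she should try another line. If both carrier groups match noncarriers while the mutant lags, her negative result is meaningful. Findings vary among laboratories, so every strain needs this check.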